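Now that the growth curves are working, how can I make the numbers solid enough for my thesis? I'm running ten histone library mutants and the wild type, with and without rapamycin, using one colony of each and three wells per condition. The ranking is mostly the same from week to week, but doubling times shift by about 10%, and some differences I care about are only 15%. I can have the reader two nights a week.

Put your effort into independent cultures on separate nights, and compare each mutant with the wild type on the same plate. Three wells from one colony only measure technical noise, while your stable ranking suggests that much of the 10% drift is shared and will cancel out.

1. Plan six runs over three weeks, each from a different freshly grown colony of every strain. If the mutant to wild type ratios vary by 5 to 7% between runs, that gives you a good chance of resolving 15%. Check this in your existing data and fix the number beforehand, allowing ten to twelve runs if it is nearer 10%.
2. Use duplicate wells for each mutant and condition, plus three independent wild type cultures in duplicate, since every comparison depends on them. Those 52 wells fit in the inner 60 with blanks. Fill the edges with medium and change positions each run.
3. Start from log phase precultures at the same OD600, around 0.05, with identical volume, temperature and shaking. Use one batch of medium and single use rapamycin aliquots, with matching solvent in the controls.
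4. Subtract the blank and fit log OD over the same exponential OD window throughout. Look at the rapamycin curves first, because the drug takes time to act and the earliest slope can miss its effect.
5. Average the wells so that each night counts once. Analyze log doubling times with strain, drug and their interaction, including night as a block and correcting for the ten comparisons. The interaction tells you whether a mutant responds differently to rapamycin or is simply slow.
6. Plot each night's ratio with the mean and 95% confidence interval, and report raw doubling times too.

For the mutants your conclusions rest on, confirm the result in independently made strains, since colonies from one library stock can share a suppressor or have become diploid, and even strong phenotypes may change on rebuilding. Integrate each allele into a fresh haploid, as plasmid copy number can affect growth, and build the wild type identically. Confirm the sequence, check ploidy by flow cytometry, and test several isolates with and without rapamycin. Until then, report each phenotype as that of the library strain.

If an important difference stays borderline, a competition assay against a marked wild type is more sensitive.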